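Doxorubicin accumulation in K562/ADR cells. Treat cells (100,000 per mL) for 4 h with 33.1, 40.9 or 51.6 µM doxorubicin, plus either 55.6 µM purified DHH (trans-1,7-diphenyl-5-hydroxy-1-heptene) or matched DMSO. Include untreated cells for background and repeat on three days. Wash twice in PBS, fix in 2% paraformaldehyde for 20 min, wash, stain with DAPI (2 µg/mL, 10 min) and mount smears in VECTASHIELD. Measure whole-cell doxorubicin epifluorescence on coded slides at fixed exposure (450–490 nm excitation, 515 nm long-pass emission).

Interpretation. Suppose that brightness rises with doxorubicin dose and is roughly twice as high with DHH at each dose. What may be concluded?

Reading doxorubicin by fluorescence assumes that the added compound is dark in the same channel. That fails for curcumin, a related diarylheptanoid whose extended conjugation absorbs blue light. DHH, however, has only a styrene unit and an isolated phenyl ring, separated by saturated carbons. These absorb in the ultraviolet, so purified DHH should be essentially unexcited at 450–490 nm. DMSO is nonfluorescent and matched. A fixed dose of fluorescent DHH would also add a constant signal, whereas doubling at every dose means that the increment grows with doxorubicin.

The method also assumes that brightness tracks retained drug. DNA binding quenches doxorubicin, and washing and fixation lose some, so the relationship is not exactly proportional. However, processing is shared and brightness rises with dose, showing that the readout remains responsive. Reduced efflux would tend to put more drug into the nucleus, where quenching would understate the increase.

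The reasonable conclusion is that DHH increases doxorubicin accumulation in K562/ADR cells, giving about twice the retained fluorescence under these conditions. This is consistent with reduced P-glycoprotein efflux, but it does not establish that mechanism, an exact doubling of drug content or restored drug sensitivity.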